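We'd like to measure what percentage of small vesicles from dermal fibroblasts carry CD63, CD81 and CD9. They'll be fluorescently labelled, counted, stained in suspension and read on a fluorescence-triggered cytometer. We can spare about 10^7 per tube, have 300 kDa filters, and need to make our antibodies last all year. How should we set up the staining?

A tight reagent budget pushes any assay towards tiny reactions holding as much sample as possible. Yet particles can go underlabelled in those conditions even with probe apparently to spare, and an economy that is harmless for one target can be costly for another.

For you, that could mean mistaking poorly stained vesicles for a marker-negative subset. With 10^7 melanoma vesicles, dropping from 100 to 25 µL can cost about three quarters of the CD63 positives without touching CD81 or CD9, and doubled antibody concentration may not bring them back. No cause is established, so treat this as something to check in fibroblast vesicles.

Begin with CD63 at 10 µg/mL in 100 µL, CD81 at 5 µg/mL in 25 µL and CD9 at 2.5 µg/mL in 25 µL. Mix for 45 minutes at room temperature in the dark, then filter. For each antibody, try both volumes across 2.5–20 µg/mL and 2.5 × 10^6 to 10^7 vesicles, with dose-matched isotypes. Keep the cheapest setting whose percentage doesn't improve with more antibody, more liquid or fewer vesicles. Where volume matters, try saving antibody by reducing vesicles and volume together, and confirm agreement with the large reaction.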